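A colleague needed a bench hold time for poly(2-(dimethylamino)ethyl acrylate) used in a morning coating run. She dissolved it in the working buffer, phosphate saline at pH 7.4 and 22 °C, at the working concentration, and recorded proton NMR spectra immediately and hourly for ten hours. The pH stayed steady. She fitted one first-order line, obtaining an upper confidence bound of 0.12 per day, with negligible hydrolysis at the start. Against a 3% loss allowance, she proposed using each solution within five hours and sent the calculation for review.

The calculation is sound. A single rate constant misleads with this polymer in two circumstances. One is when a rate is transferred to another pH by assuming a tenfold change per unit, which greatly exaggerates the protection given by mild acid. The other is when a rate averaged over weeks is applied to the first hours, since hydrolysis begins quickly and slows after roughly a day.

Neither applies to her work. She measured in the solution she will use, at its own pH and temperature, and the whole proposed hold lies inside the ten hours she observed. Her slope is already the relevant initial rate. A week of further sampling to define a slower phase would have no bearing on a solution discarded by lunchtime.

The ordinary first-order expression gives −ln(0.97)/0.12 = 0.25 days, or about six hours. Five hours leaves some margin beyond that provided by the confidence bound. I recommend approving the limit as written, with the routine confirmation on a second batch held for five hours.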